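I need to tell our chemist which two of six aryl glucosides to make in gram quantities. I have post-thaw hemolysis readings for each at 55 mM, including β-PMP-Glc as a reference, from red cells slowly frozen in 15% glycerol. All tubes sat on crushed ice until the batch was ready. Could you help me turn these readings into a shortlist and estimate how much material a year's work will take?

Hold the order, because this screen could eliminate your best candidate. Even at 110 mM, where it can work well, your reference falls some 10–20 integrity points short of plain glycerol if incubation is cold or absent. It needs 5–10 minutes at room temperature to help. At 55 mM it can be detrimental, while its bromophenyl analogue does best near 30 mM. You therefore cannot scale your readings to other exposures.

Rescreen with a staggered 10-minute room-temperature incubation at several doses, such as 15, 30, 55, 110 and 150 mM. The timing is known for only one compound, so check each candidate at 0, 5, 10 and 30 minutes, both on ice and off, against matching glycerol tubes. Keep the slow ramp going to at least −40°C, as early transfer can conceal protection.

Rank the compounds by their best repeatable post-thaw advantage, excluding any that substantially raise methemoglobin. For the top two, grams needed equal the chosen molarity times total liters times molar mass. Recheck the timing if your sample volume will increase.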